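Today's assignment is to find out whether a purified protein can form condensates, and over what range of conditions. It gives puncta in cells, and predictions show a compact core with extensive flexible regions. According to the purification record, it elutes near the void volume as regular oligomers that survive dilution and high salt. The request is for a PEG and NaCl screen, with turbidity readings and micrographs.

Oligomers that survive dilution and high salt are the detail that matters here. The flexible regions could be folded into those assemblies, whereas in cells chaperones might release subunits. If I simply add PEG, I may get clumped oligomers and wrongly call the protein negative.

So my main job is to find a window in which subunits are free and the core is intact. I'll increase urea stepwise, watching size by light scattering and structure by circular dichroism. Losing a little helicity as the oligomers separate won't alarm me. I want the lowest dose that works, because urea opposes condensation too. I'll abandon this approach if the core gives way first, or if condensation turns out to depend on oligomerization.

The order of addition comes next. Protein goes into urea before it sees crowder or salt, and mixing must not drop it out of the window. With premix fraction f, my second solution needs (final urea − f × premix urea)/(1 − f). If the titration says 3 M, I can mix 64 µM protein in 4 M urea one to one with 2 M urea, 200 mM NaCl and 20% PEG 8000, all in 20 mM HEPES at pH 7.6. Those amounts rest on one protein, so they are provisional.

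I need four samples, containing protein with buffer, with urea, with PEG and salt, and with everything. At room temperature, I'll record turbidity at 350 nm at five minutes, then classify them by differential interference contrast at fifteen.

To separate disassembly from denaturation, I'll request an assembly-defective mutant and look for droplets without urea. It is also my preferred material for the protein and salt grid, since urea would probably understate the range.

Finally, I'll check fluidity through fusion or photobleaching. My report can address whether the protein is able to condense, but identifying the puncta will take work in cells.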